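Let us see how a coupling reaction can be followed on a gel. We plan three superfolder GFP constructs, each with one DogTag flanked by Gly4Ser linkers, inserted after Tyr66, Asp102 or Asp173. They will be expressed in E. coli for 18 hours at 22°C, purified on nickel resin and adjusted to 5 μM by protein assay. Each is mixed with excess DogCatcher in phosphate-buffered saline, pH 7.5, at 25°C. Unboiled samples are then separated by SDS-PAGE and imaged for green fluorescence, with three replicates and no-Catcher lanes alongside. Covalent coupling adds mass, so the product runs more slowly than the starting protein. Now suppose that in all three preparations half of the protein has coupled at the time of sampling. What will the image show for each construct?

We are measuring fluorescence, but we matched these samples by total protein. That makes them comparable only if each construct builds a working chromophore, so let us locate the insertions.

Asp102 and Asp173 lie in surface loops. An insertion there could disturb folding, but superfolder GFP is very tolerant at such sites, especially with flexible linkers and expression at 22°C. Modest dimming would affect the free and coupled forms alike and largely cancel within a lane. Coupling would have to change brightness itself to skew their ratio, and a large change is unlikely with the tag tethered outside the barrel.

Tyr66 is different, because it is the middle residue of the Thr65-Tyr66-Gly67 chromophore, on the helix buried inside the barrel. The linker happens to supply a glycine next, but we are still forcing more than thirty residues into a tightly packed core whose geometry drives chromophore formation. We should expect no fluorescence. Nickel purification and the protein assay would not warn us, and DogTag can couple without a functional GFP around it.

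So for Asp102 and Asp173, whose barrels survive SDS when unboiled, we should see two green bands of roughly equal intensity, the starting protein and the slower adduct, with only the faster band in the no-Catcher lanes. For Tyr66 we should see no green bands in any lane, even though half has coupled. To see that reaction we need Coomassie staining or an anti-His blot, and for a fluorescent readout we should move the tag to a surface loop.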